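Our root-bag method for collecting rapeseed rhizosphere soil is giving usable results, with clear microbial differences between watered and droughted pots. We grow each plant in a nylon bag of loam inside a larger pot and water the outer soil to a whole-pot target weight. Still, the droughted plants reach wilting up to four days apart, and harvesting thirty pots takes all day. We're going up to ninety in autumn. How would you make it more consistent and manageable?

I'd keep the method, but harvest in staggered blocks and control the drying rate. The wilting spread most likely comes from larger plants using water faster, with uneven packing and bag contact adding to it.

Sow about 20% extra and select plants of similar size. Pack equal dry masses of soil to the same density, press the outer soil firmly against each bag, and cover the surface with plastic beads to limit evaporation. Then weigh daily and top up the faster pots so that all follow the same decline, reaching perhaps 30 to 35% of water-holding capacity and holding there for a week. Harvest on a fixed day and record wilting as a response.

Whole-pot weight can hide a dry bag inside wetter soil. Roots draw from the bag, and even firmly packed loam may lose contact with the mesh as it dries, slowing the flow inwards. Check both compartments in a few spare pots first, at your driest target. If they differ much, add part of the water directly to the bag.

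Run the ninety as six blocks of fifteen, sown on successive days or a few days apart, with treatments as balanced as possible within each. Each harvest then takes a morning, at the same plant age. Prelabel tubes, have one person do all the root shaking, and freeze samples as you go. Save some soil from each bag for water content, so you can account for the remaining variation.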